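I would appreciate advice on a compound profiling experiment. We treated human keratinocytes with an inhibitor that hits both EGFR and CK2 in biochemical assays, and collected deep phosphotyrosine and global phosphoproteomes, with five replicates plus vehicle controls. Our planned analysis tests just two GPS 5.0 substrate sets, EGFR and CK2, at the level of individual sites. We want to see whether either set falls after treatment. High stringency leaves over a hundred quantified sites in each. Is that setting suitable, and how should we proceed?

Predicted substrate sets become hard to tell apart when they contain the same sites, and tightening a cutoff makes this worse if the models share their top-scoring sites. Overlap does rise with stringency among GPS 5.0 tyrosine kinases, so a comparison within that class calls for checking several thresholds first.

Your two models score different residues. EGFR predictions are tyrosines, whereas CK2 predictions are serines and threonines. Because you are analysing individual sites, the intersection is empty at every cutoff, and no shared core can emerge. High stringency is suitable, and you have enough sites to use it.

1. Keep the high settings, which correspond to false-positive rates of 4% for EGFR and 2% for CK2. Fix these before looking at the enrichment results.
2. Match measurements and predictions to the same reference proteome. Retain confidently localised sites, and set aside multiply phosphorylated peptides whose change cannot be assigned to one residue.
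3. Normalise the two datasets separately and estimate each site's log fold change against vehicle. If treatment was long enough to alter protein abundance, adjust for that where you can.
4. Compare EGFR sites with the other quantified phosphotyrosines, and CK2 sites with the other quantified phosphoserines and phosphothreonines. A rank-based enrichment test will do. Separate backgrounds matter because the two preparations sample sites differently.
5. Correct for the two tests, and report each set's size, median shift and consistency across replicates.
6. Check any decrease with an established readout, such as EGFR autophosphorylation or a blot for a validated CK2 substrate site.

Describe the outcome as a change in predicted EGFR or CK2 substrates. A fall would be consistent with inhibition in cells, although it would not prove direct binding or exclude effects on kinases you have not tested. For the two-set comparison you planned, you can go ahead without any further tuning of the threshold.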